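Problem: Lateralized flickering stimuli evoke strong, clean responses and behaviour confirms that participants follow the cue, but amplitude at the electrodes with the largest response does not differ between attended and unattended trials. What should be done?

Look beyond the electrodes with the largest response. Choosing them assumes that attention scales a fixed topography, but the effect can lie elsewhere, even ipsilateral to the stimulus, possibly because attention broadens the response. Work through these possibilities in order:

1. The electrodes miss the effect. The quickest check is to map attended, unattended and difference amplitudes across the scalp, separately for each stimulus side. Pure gain gives a difference shaped like the response, while a displaced one suggests a changed topography. Either hemisphere may carry the effect, so use a cluster-based permutation test over all electrodes, correcting for the number of tags.
2. Alpha is masking it. Attention reduces contralateral alpha, which can offset a gain in tags near 8 to 13 Hz, while stronger ipsilateral alpha can mimic one. Average trials aligned to flicker phase before the Fourier transform, and check whether neighbouring frequencies change too.
3. The measure dilutes it. Start the window about 500 ms after the cue or flicker onset, whichever is later, exclude target and response periods, and examine the second harmonic, which can be modulated when the fundamental is not.
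4. The response is saturated. If reanalysis shows nothing and contrast is high, pilot around 20 to 50% contrast with nearby distractors to increase competition.

Confirm any newly found effect in held-out or fresh data, since selecting sites on the same data inflates its size. If everything stays flat, report an equivalence test, and use alpha lateralization or target-evoked potentials to check whether attention acts on something other than the flicker response.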